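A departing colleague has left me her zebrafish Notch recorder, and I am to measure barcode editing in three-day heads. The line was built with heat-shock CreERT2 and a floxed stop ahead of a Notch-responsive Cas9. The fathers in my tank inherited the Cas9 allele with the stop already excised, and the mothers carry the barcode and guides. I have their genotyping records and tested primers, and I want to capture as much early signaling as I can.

Do these embryos need any induction? Repeated thermocycler pulses in 4-hydroxytamoxifen help when every cell must lose its own stop cassette during brief bursts of heat-induced CreERT2. My fathers transmit an excised allele, so every cell of a carrier starts out unlocked. Heat and drug have nothing left to remove.

I will cross the fish normally, raise the offspring at 28.5°C, and sequence head barcodes from Cas9 carriers on day three. Barcode-positive siblings lacking Cas9 will provide the unedited baseline, and I will report the edited fraction as usual.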